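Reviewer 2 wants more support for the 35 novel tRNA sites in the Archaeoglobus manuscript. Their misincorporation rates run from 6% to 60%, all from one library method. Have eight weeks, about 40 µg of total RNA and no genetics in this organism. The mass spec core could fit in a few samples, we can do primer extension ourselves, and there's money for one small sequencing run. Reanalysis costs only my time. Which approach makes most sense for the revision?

I'd reanalyze all 35 sites, then use oligonucleotide LC-MS/MS to validate a representative handful. Mass spec is your only option independent of reverse transcription, which is probably the reviewer's concern.

- Book the core now, and confirm that they can map RNase digest fragments. Nucleoside analysis of bulk tRNA shows that a modification exists but can't place it.
- Spend week one checking replicate agreement, base-specific background, mismapping and genomic variants. If you used OTTR-seq, G/C background can exceed 5% and still test significant, so start by requiring over 10% at G/C or 5% at A/U, with adjusted p < 0.05. Check those cutoffs against your background and mark weaker significant sites moderate-confidence. Digest the tRNAs in silico to find sites in unique fragments.
- In weeks two to six, give about 25 µg to tRNA enrichment and RNase T1 mapping. Expect only a few micrograms of tRNA, so check the core's input needs first. Aim for five to eight sites, including your headline claims and a weaker one.
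- Use about 10 µg for primer extension at a few sites that mass spec misses, alongside unmodified transcripts to control for structural stops. Keep the rest in reserve.

If the core only handles nucleosides, use the sequencing run instead for positional support, with a different RT and paired AlkB-treated and mock samples. That also wins if the reviewer wants every site retested, although only AlkB-sensitive methylations will respond.

Leave two weeks for writing, and list the evidence for each site, calling those supported only by misincorporation "candidates". A shorter, well-supported list should be easier to defend than all 35, and it doesn't require genetics.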